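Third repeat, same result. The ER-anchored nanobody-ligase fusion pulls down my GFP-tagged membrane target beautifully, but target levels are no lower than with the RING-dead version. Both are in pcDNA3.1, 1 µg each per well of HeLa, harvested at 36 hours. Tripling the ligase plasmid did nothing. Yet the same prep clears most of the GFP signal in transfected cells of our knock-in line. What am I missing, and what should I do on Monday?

You're most likely making target faster than the cells can degrade it, because pcDNA3.1's CMV promoter is so strong. The knock-in result shows that the fusion works at endogenous target levels. Extra ligase probably does nothing because something downstream of binding, such as E2 supply or p97 extraction, is limiting, and the highest expressers dominate your blot.

On Monday, start moving the target to a weaker promoter, such as SFFV U3, since diluting a CMV plasmid can leave individual cells overloaded. The ligase can stay in pcDNA3.1. Meanwhile, titrate the existing target down:

- Assuming six-well plates, use 10, 30, 100 and 300 ng of target, plus your current 1 µg. Pair each with 1 µg of active or RING-dead ligase, and equalize DNA with empty vector.
- Include 100 ng of an mCherry plasmid, and run the knock-in alongside as your positive control.
- Read by flow at 24 hours, comparing median GFP at matched mCherry levels. Don't gate on GFP, since that discards the cells where degradation worked.

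If a gap opens at low doses, work where it stops widening and confirm rescue with six hours of 10 µM MG132. If even 10 ng is much brighter than the knock-in, repeat with the weaker promoter or an inducible one. Settle the target level before adjusting the ligase.

If the target resists at knock-in brightness, check its location by imaging. Protein that has left the ER can escape an anchored ligase yet bind it after lysis, and a cytosolic nanobody fusion would then suit it better. Unless you need to test target variants, I'd do the main experiments in the knock-in.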